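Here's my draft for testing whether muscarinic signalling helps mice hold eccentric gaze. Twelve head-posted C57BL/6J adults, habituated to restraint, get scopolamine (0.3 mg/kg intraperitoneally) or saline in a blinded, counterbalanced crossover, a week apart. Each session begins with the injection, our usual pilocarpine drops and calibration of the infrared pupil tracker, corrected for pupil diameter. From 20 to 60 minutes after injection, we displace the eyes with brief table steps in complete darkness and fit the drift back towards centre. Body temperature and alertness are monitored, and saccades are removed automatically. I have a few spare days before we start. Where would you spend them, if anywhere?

In complete darkness the mouse pupil dilates so widely that the eyelids can obscure its edge, which is why pilocarpine is used for video tracking. Pilocarpine constricts the pupil by activating muscarinic receptors on the iris sphincter. Systemic scopolamine blocks those same receptors, and 0.3 mg/kg may well overcome the drops. The measurement thus risks failing specifically in the drug sessions.

Correction for pupil diameter helps only while the pupil remains visible and within the calibrated range. Calibration occurs just after injection, before the full drug effect, so the pupil could later expand beyond that range. A clipped or shifting pupil outline could then distort estimated eye position, changing the fitted drift or selectively removing eccentric trials. Either could resemble an effect on gaze holding. Blinding and counterbalancing cannot remove a bias caused by the treatment itself, and conspicuous dilation could also unblind the operator.

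Other concerns are better covered. A week is ample for scopolamine washout, habituation limits restraint stress, and temperature and alertness are monitored. Automatic saccade removal treats both conditions alike, although it cannot repair faulty position data. Stronger pilocarpine is an unattractive remedy, because greater systemic absorption could act on the very signalling under test.

The spare days should go to a tracking pilot in two or three mice outside the main cohort, given scopolamine and saline on separate days with the usual drops and recorded in darkness through the full 60 minutes. The test is whether the pupil stays fully visible, within its calibrated diameters, and reports known camera rotations accurately at eccentric eye positions. If it does under both treatments, the crossover can proceed as drafted. If it does not, both arms should switch to a pupil-independent measure, such as an ocular marker or implanted magnet, and omit pilocarpine, even if that delays the start.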